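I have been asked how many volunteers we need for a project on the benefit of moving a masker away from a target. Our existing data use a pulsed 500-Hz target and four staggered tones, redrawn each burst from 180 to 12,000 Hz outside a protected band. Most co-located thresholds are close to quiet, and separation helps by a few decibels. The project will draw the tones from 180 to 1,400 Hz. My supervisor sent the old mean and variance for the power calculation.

I cannot carry either number over. Packing these tones into three octaves around the target can make it much harder to pick out, raising thresholds by roughly 20 dB where density suggests only a few. Listeners' thresholds should also bunch together. Our old benefit had almost no room to appear, whereas the new one could reach tens of decibels, though that is not guaranteed. The evidence is thin, so I will pilot both ranges, interleaved, calculate each person's co-located minus separated threshold within each, and base recruitment on the narrow-range differences.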